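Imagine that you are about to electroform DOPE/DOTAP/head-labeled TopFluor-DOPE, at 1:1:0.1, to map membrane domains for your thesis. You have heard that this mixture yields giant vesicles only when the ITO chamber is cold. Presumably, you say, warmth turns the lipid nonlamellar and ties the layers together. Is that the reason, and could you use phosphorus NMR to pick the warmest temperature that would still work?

You have heard correctly about the effect. Uncooled, this film gives no usable giant vesicles, even with plasma cleaning and a stronger, faster field. Near 3 °C, they form.

Your explanation is plausible, but nobody has established it. In concentrated suspensions, DOPE/DOTAP without dye remains lamellar on warming. Add about 5 mol% of an aromatic dye and you encourage nonlamellar structures, chiefly above room temperature, and by amounts that differ between preparations. Those might link neighboring bilayers and prevent swelling. But cooling might instead be changing the electrode reactions, or the way the film takes up water.

Nor has a lamellar NMR spectrum been shown to predict swelling, so let vesicle yield be your guide. For your thesis, use plasma-cleaned slides and a higher frequency than for DOPC, hold the chamber at 3 ± 1 °C, and swell for three hours at raised amplitude. Count what settles in matched glucose at 20 °C, and go up in amplitude on each run until you have enough vesicles to map.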